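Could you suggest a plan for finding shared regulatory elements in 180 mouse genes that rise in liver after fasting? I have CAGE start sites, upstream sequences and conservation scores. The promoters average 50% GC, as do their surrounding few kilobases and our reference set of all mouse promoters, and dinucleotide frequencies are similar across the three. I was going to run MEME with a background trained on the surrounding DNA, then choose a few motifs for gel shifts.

Your proposed background is suitable. A locally trained model causes trouble when promoters have unusual composition and real motifs share the bias, as when AT-rich surroundings make homeodomain sites look unremarkable. Your promoters, their surroundings and the reference set all sit at 50% GC with similar dinucleotide frequencies. A genome-wide model would be nearly the same model, so one background will do.

1. Keep one representative of each recently duplicated gene, so that shared ancestry does not pass for shared regulation.
2. Train the background as you intended. Run MEME on both strands of the first 200 upstream bases, then try 500. Start short because extra sequence can dilute a signal.
3. Mask the strongest motif and rerun to look for weaker ones, masking the same length in any controls.
4. Scan with the resulting matrices and with those of established fasting regulators, such as CREB. If the expected sites do not appear, inspect your windows and thresholds before believing any absence.
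5. Count each motif's k proximal sites and its m sites in the next upstream window of equal length. Apply a one-sided binomial test with k + m trials and probability 0.5.
6. Recount in 10,000 shuffles that preserve dinucleotides. Report the real count over the shuffled average, with p equal to the share of shuffles that match or exceed it.
7. Compare conservation inside and outside the sites by a one-sided rank-sum test. Adjust each of the three tests for how many motifs you examined.

Take motifs supported by all three into your gel shifts, choosing well-conserved instances as probes. Look at position plots for the near misses too, because a tight peak can disappear in a broad window count.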